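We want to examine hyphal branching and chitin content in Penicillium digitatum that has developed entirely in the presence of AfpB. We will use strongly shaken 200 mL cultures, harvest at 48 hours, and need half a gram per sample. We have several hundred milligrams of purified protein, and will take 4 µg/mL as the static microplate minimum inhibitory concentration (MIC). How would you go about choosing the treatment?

People usually fear running out of protein at this scale, but even the full MIC would take only 0.8 mg per flask. The harder matter is that your one guide to dosage comes from another culture format. Sensitivity is partly a product of how cells are grown, so it needs measuring afresh when many conditions change.

In your system the difference is large, although its cause is unknown. AfpB added at inoculation can prevent flask growth at about MIC/60 and remove some 95% of the biomass at MIC/130, even with richer medium and more conidia. A seemingly cautious tenth of the MIC would probably leave no hyphae to examine.

Briefly treating grown mycelium won't answer a developmental question, so dose at inoculation and titrate in your final flasks. Keep every condition as it will be in the main run. Start at 0.25 µg/mL and halve down to about 0.004 µg/mL, with an untreated control. Weigh at 48 hours, and extend the series if necessary, since no moderately inhibitory dose is established. Pick one that inhibits reproducibly, probably well below 0.04 µg/mL, then divide half a gram by its yield per flask and round up.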